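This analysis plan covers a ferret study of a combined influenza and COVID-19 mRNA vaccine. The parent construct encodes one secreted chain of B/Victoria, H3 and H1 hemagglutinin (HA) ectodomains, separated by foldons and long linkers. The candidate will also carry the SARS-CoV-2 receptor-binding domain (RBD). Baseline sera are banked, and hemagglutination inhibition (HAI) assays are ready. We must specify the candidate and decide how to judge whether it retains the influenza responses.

The natural first attempt is to insert RBD wherever cloning is easiest and trust the foldons. However, an upstream domain can lower HAI against B, and sometimes neighboring H3, despite foldons and long linkers. We will therefore keep B directly after the signal peptide and append RBD after H1.

Parent and candidate will be tested concurrently. For every strain, we will report the geometric mean titer ratio, 2^d, with its confidence interval, where d is candidate minus parent mean log2 titer. This order rests on limited mouse evidence and needs confirmation in ferrets.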